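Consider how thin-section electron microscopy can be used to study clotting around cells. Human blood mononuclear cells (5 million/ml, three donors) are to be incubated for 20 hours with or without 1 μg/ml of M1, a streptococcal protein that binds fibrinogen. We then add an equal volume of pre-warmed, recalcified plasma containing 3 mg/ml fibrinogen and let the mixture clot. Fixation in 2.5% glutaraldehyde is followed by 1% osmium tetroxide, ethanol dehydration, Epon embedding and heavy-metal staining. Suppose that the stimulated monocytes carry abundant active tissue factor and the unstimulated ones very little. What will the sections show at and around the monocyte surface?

Tissue factor on a monocyte binds factor VII/VIIa from the added plasma and starts thrombin generation at the membrane. Fibrin should therefore form first and most densely beside stimulated cells, before spreading into the surrounding fluid.

M1 also binds fibrinogen and can assemble it into aggregates without thrombin, so surface material might be mistaken for fibrin. The quantities argue against this. Even without washing, mixing leaves 0.5 μg/ml M1 against 1.5 mg/ml fibrinogen, roughly 5 nM M1 dimer against 4 μM fibrinogen. At about four fibrinogens per dimer, only around 0.5% would be bound. That could produce small surface deposits, but hardly an extensive network, whereas thrombin can convert nearly the whole pool.

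Recalcification also permits contact activation on the tube wall, so unstimulated samples can eventually clot, helped by any residual platelets. This route is generally much slower than initiation by abundant tissue factor and is not centred on monocytes. Prolonged incubation could narrow the contrast, so both samples should be fixed at the same time, soon after the stimulated one clots.

Processing has its own effects. Glutaraldehyde can cross-link soluble plasma proteins into a granular background, while osmium, ethanol and embedding alter contrast and dimensions. These steps would not create organised fibres selectively around stimulated cells.

The sections should thus show stimulated monocytes surrounded by electron-dense fibrin, closely apposed to the plasma membrane and its projections and extending outward as a meshwork. Fibres will appear as short strands, bundles or dots according to the cutting angle, with favourable longitudinal profiles showing banding at about 22 nm. Unstimulated monocytes should have largely bare surfaces, or lie within a looser network if their plasma has clotted. Tissue factor itself will not be identifiable without immunolabelling.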